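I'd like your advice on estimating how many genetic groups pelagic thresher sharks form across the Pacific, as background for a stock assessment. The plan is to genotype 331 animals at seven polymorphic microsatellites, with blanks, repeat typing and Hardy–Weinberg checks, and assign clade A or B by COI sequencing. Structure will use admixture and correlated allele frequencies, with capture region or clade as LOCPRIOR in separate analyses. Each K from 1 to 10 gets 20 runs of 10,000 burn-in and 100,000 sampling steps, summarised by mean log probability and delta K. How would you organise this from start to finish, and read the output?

Let's start with what could distort the count. Could our labels manufacture groups? LOCPRIOR estimates how informative the labels are from the genotypes, so labels unrelated to ancestry receive little weight. To invent a group, the prior would have to overwhelm the data from 331 animals, which is unlikely. Clade also comes from mitochondrial DNA, so we aren't feeding the microsatellite result back into itself. We can confirm this by inspecting r, where values near or below one indicate informative labels, and by running without labels. Weak structure appearing only with LOCPRIOR can still be real.

Next, delta K cannot evaluate K = 1 and favours the deepest split. That would matter if we used it alone, but we also have mean log probability, which covers the single-group case.

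So we first clean the genotypes, checking repeat error, null alleles, linkage and Hardy–Weinberg proportions within regions and clades, since pooling real groups creates heterozygote deficits. We then assign COI clades and run both labelled series and the unlabelled comparison. We check that alpha and likelihood settle within the burn-in, lengthening it if they drift, and align the 20 runs at each K before averaging memberships.

The plan is sound, and we choose the smallest K where log probability levels off, runs agree and each cluster contains strongly assigned animals, using delta K as support. If K = 1 scores best and higher values split every shark about evenly, we have detected no structure. If two groups emerge, we rerun within each and compare them with region, clade and pairwise FST. Nuclear separation of clades where they co-occur would suggest reproductive isolation. For the assessment, we report the number of groups detectable with seven loci, since demographically separate stocks can exchange enough migrants to look genetically alike.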